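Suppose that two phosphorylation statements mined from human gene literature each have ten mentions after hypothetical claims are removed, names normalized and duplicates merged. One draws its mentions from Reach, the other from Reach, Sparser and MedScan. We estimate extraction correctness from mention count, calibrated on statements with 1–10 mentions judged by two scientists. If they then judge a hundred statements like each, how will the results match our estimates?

A calibration based only on mention count assigns both statements the same probability of being correct. That works if ten mentions carry the same weight whichever readers produced them, so the issue is how extraction errors repeat.

Some errors are accidents of a single awkward sentence, and further mentions quickly make those an unlikely explanation. Others are systematic. A reader may consistently map an ambiguous abbreviation to the wrong gene, reverse kinase and substrate in a common construction, or misread a recurring phrase. Ten Reach mentions can therefore be one mistake made ten times. Merging duplicates does not remove this, because the sentences differ, and normalization can preserve a wrong gene assignment.

Reach, Sparser and MedScan use different parsing rules and vocabularies, so a false statement is less likely to be produced by all three. Their errors are not wholly independent, since they may misread the same sentence or share a naming confusion, and three extractions of one sentence represent less text. However, their mistakes would have to overlap very heavily to erase the advantage for extraction correctness. Moreover, if the other readers processed the same papers, their failure to find a relation that Reach found ten times is itself evidence against it. Different literature coverage would soften that inference.

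The two sets of a hundred should therefore separate despite their identical estimates. The three-reader statements will probably be correct at or above the predicted rate, and the Reach-only statements appreciably below it. The exact offsets depend on the calibration mixture: if its ten-mention examples were mostly multi-reader, the main error will be overconfidence in Reach alone, whereas a Reach-only calibration would fit that group and underestimate the other. Calibration should use reader combination and per-reader counts, allowing single-reader correctness to plateau below 100%.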